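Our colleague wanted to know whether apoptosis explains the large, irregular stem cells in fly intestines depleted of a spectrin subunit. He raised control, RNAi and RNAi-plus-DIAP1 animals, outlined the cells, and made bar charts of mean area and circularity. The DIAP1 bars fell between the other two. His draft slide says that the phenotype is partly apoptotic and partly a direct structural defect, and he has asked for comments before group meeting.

Both halves of that conclusion could be wrong. The supposed structural remainder might come from DIAP1, which can enlarge intestinal stem cells without any RNAi. Because irregularity rises with size across genotypes, that would also depress circularity. Meanwhile, the apparent shape rescue might only reflect fewer very large cells, with no improvement at any given size.

He should rerun the crosses at matched ages, adding DIAP1 by itself and confirming protection against stem cell loss. Its effect on size has not been widely examined, so he needs his own baseline. Only enlargement above that baseline supports independence from apoptosis, while a match is uninformative.

Next he should replace the bars with scatterplots of circularity (4π × area/perimeter²) against area, checking aspect ratio for elongation. If there is a trend, he should take gut medians within a shared span of similar areas. Lower circularity in RNAi-plus-DIAP1 than in DIAP1 alone indicates persistence, and higher circularity than in RNAi alone indicates rescue. The revised slide should include cell counts, alternative cutoffs and the all-cell results.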